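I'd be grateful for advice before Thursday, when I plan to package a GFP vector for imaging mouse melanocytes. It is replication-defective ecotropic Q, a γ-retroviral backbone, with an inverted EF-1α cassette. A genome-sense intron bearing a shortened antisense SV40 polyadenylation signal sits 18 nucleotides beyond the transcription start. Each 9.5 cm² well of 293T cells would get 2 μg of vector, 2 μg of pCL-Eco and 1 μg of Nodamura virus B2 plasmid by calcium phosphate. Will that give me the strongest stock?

You will get more vector without the B2. Although it helps inverted cassettes that lack your intron, it cuts the titer of ecotropic Q from 293T cells when the EF-1α cassette has one. Your intron is also the better of the two aids, giving about a million transducing units per mL unassisted. It silences GFP in the producers, so harvest even if they look dark, and titer on mouse cells at under 25% positive. On Thursday, give each well only the 2 μg of vector and 2 μg of pCL-Eco.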